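The Pitx3-eGFP reporter is meant to make mouse dopamine neurons glow so that a sorter can collect them. It also lights up neurons with little or no dopamine machinery. Pool everything that glows, and the resulting "dopamine neuron" profile partly describes other cells.

Eye researchers have a related difficulty with 12-kb Crx-Cre, a tool for deleting genes in photoreceptors. It also works in the retina's pigment layer and the brain, probably causing defects that get blamed on photoreceptors. Each tool's reputation is narrower than its reach.

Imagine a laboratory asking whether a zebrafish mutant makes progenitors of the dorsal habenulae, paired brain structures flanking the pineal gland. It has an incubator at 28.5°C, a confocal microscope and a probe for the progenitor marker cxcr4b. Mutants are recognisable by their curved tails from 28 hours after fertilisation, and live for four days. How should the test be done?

The temptation is to let a single stain announce the cells' presence. Yet when two populations share a stain, either can conceal the other's absence. Here the uninvited cells, like those in the sorter or the pigment layer, are pineal projection neurons. At 28 hours they form two convincing patches, while the habenulae offer at most a few stained cells on the left. A mutant with no progenitors can thus pass as normal.

The laboratory should wait until about 36 hours, adjusting for slow development. With nuclei counterstained, it should outline the pineal in optical sections and score cxcr4b in each habenula separately. Essentially all normal siblings at that stage should be positive. A second batch should confirm the answer at 48 hours with brn3a, which marks the habenular neurons themselves.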